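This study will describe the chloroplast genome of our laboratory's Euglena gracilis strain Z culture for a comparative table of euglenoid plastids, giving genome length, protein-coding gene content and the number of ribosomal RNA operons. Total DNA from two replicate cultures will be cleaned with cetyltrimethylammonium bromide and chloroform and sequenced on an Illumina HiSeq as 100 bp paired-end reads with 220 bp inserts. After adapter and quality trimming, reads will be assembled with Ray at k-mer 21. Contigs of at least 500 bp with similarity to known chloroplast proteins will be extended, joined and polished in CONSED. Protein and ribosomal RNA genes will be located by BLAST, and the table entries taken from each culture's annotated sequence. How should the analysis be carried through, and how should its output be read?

I first want to know whether these reads can span the features being counted. The Euglena gracilis Z chloroplast genome is known to carry three nearly identical ribosomal RNA operons in tandem, each repeat roughly 6 kb, plus an extra 16S gene. Neither 21-mers nor 220 bp inserts can bridge those units. Ray will probably merge them or break the assembly there, and joining the ends in CONSED could produce a convincing circle with only one operon. Losing two copies removes roughly 12 kb from a genome of about 143 kb, so two table entries would be wrong. Both cultures would suffer the same collapse, making their agreement no reassurance. Selecting contigs by protein similarity could also discard a contig containing only ribosomal RNA genes.

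Protein gene content is safer because it lies mostly in unique sequence. However, this genome has well over a hundred introns and some very short exons, so raw BLAST hits could split genes or miss pieces. I would check the exon structures against the strain Z reference.

I would carry out the assembly, recruit contigs by ribosomal RNA similarity as well, and map all reads back. Then I would compare depth over the 23S gene with single-copy plastid regions, avoiding 16S because of its extra copy. I expect about threefold depth over a single assembled operon, although base-composition bias in this AT-rich genome makes that ratio approximate. Long reads spanning the roughly 20 kb array and its unique flanks, or a suitable restriction digest and Southern blot, would settle our culture's count.

I would report the curated protein genes, but would not copy length and operon number straight from the annotation. The likely output is roughly 130 kb with one operon, while the likely truth is about 143 kb with three plus an extra 16S gene. Until the array is resolved, I would label those two entries as depth-corrected estimates.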